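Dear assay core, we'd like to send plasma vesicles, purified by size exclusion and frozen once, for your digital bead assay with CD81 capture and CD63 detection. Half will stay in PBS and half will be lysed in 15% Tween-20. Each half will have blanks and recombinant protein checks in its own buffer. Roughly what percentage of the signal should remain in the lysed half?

Detergent upsetting the antibodies is the usual concern, but your buffer-matched checks cover that. My concern is that you're breaking up a structure while measuring something much smaller, and tightly held parts often stay together after the whole is gone. RNA biochemists meet this with the exon junction complex, a protein clamp that keeps its grip on RNA in a detergent that removes looser partners.

Your proteins are held together differently, by membrane, but our beads count any piece carrying both. Expecting a small remainder could therefore lead you to reject a real vesicle signal as an artefact.

In fact, be ready for well over 100%. On limited evidence, 15% Tween-20 can nearly triple this reading, probably by splitting vesicles into several pieces that each count. Please add a matched, detergent-free aliquot, sonicated cold for about 20 minutes, which should read near background. On this first occasion, send 5, 10 and 30 minute samples too, and we'll find the earliest time at which the signal flattens near the blank.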